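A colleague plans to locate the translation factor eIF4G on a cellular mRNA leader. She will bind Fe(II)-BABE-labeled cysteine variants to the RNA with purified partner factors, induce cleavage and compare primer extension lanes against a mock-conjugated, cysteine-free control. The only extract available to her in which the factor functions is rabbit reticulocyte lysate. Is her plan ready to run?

Her choice of purified components is sound. Omitting extract can be a missed opportunity in this kind of probing: PTB cuts FAS pre-mRNA specifically in dilute nuclear extract, reportedly with better contrast. Her only option, though, is reticulocyte lysate, whose catalase consumes the peroxide needed for cleavage. A parallel lysate reaction would therefore not help. She should normalize to invariant bands, divide by her control, and confirm that the variants are active and that binding mutations reduce the cuts. She can proceed with the purified system as planned.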